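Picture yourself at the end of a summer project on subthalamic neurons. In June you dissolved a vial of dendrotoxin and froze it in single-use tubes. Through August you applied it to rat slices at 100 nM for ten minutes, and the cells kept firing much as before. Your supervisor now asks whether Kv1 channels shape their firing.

Test that batch on a known responder before you answer. Through your own perfusion lines, it should increase spontaneous inhibitory currents in Purkinje cells. Otherwise, repeat with fresh toxin. Why? Dendrotoxin may fade even in the freezer, and inactive toxin makes any channel look unimportant. Get suspicious beyond about four weeks, though that figure is thinly supported and your control outranks it. And remember, working toxin may lower threshold just 1.5 to 4 mV. Depolarization can hide that, so inject current to restore the original interspike voltage before comparing spikes.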